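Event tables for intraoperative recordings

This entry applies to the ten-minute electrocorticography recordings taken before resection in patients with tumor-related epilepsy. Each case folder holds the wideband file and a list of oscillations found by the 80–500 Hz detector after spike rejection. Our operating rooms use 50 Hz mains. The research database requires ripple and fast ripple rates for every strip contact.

1. Take only event timing from the filtered envelope, because short, slower oscillations also trip the detector and filtering conceals their frequency.
2. Compute the unfiltered signal's spectrum at each envelope maximum, since the true peak survives there.
3. Look for a distinct peak from 60 through 500 Hz. An 80 Hz floor would force gamma into the ripple class.
4. Enter peaks below 80 Hz as a separate gamma rate. They can be about a fifth of events, varying by case, and may still indicate epileptic tissue.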